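Inducing an ER/Golgi ZIP zinc transporter can make zinc-uptake-deficient yeast grow visibly worse on ordinary medium. The cell-permeable chelator TPEN restores growth, while added zinc worsens it. If you score transport by improved growth, as in the usual complementation assay, you can mistake a working transporter for an inactive or nonspecifically toxic protein.

The defect comes from excess cytosolic zinc, even in this zinc-poor host, so your best bet is to look for rescue by TPEN. These transporters release organellar zinc into the cytosol. Secretory zinc also appears to fall, but that depletion is not what limits growth.

If induction slows your strain, proceed as follows.

1. Spot 10-fold dilutions of the transporter and empty-vector strains together on galactose/raffinose induction plates containing no addition, 20 µM TPEN or 3 mM ZnCl₂. These doses are workable, though not necessarily optimal. Include a non-inducing dextrose plate, and grow at 30 °C.
2. Look for better growth of the transporter strain itself on TPEN, because inhibiting the control also narrows the gap. Rescue by TPEN together with selective worsening by zinc points to zinc excess. Rescue by zinc instead suggests secretory depletion. If neither helps, check expression and compare a transport-dead mutant.
3. Grow both strains in liquid dextrose medium to OD 0.4, then in induction medium to OD 1, and prepare lysates. Measure a luciferase reporter driven by a zinc-repressed promoter, using matched protein and a Renilla reference. Expect the transporter to cut the signal by a little over half, an indirect sign of higher cytosolic zinc.
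4. Measure alkaline phosphatase activity with p-nitrophenyl phosphate at 405 nm, using about 2 µg of protein per assay. Expect a decrease, an indirect sign of lower secretory zinc. Neither lysate assay alone shows which pool limits growth.
5. Add zinc back to the TPEN plates to control for metal specificity, since TPEN also binds other metals. Use a comparably expressed transport-dead mutant to separate transport from expression burden.

This pattern holds for Drosophila Catsup expressed from pYES2 in Saccharomyces cerevisiae ZHY3 (zrt1Δ zrt2Δ), with the ZRT1 promoter driving the reporter. Check before relying on it for other ER/Golgi ZIPs, yeast backgrounds or reporters. The protein localizes partly to the ER and Golgi in mammalian cells, and growth does not establish its location in yeast. Ordinary low-zinc complementation remains the right assay for plasma membrane ZIPs.

By default, keep an ER/Golgi ZIP construct that slows growth, and test for TPEN rescue with a zinc plate alongside. Report rescue plus zinc sensitivity as consistent with zinc transport into the cytosol.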